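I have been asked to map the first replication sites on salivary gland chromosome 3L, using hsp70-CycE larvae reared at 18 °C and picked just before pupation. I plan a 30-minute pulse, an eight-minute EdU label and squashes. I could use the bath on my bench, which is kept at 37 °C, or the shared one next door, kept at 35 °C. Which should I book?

Most people would worry about natural S phases muddying the map, but larvae this old have few left.

What I am really choosing is how hard to drive the induction. I tend to assume that a stronger input will at worst level off, yet many processes pass through a peak, after which more input gives less product. Chemists see this when they tag ketones in natural organic matter: a large excess of reagent labels almost as poorly as too little, for reasons still unknown.

My reagent is heat, and my product is a gland full of nuclei that have only just started. If the hotter bath is past the peak, early dissections will give me little, and waiting for full labelling will give me mixed stages. I could then put later-firing sites on my map of the first ones.

For this transgene, 37 °C really is too much. It delays and spreads out entry, probably because cells emerge from the heat-induced transcription block at different times. After 35 °C, entry spans only about 20 minutes.

I will book the shared bath, give 30 minutes at 35 °C, and let the larvae recover at room temperature. After confirming the timing in our stock, I will dissect 70 minutes after the pulse for the first entrants and at 90 for essentially complete labelling.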